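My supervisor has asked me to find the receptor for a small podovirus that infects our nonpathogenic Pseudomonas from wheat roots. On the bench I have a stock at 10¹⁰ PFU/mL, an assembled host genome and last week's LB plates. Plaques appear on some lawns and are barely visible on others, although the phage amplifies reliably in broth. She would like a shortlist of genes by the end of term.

The routine would be to flood an LB culture with phage and pick what grows, but with killing this feeble I would mostly pick wild type. Cells short of exposed receptor can survive without any mutation.

My first plate will therefore compare LB against MOPS containing 20 mM acetate, calcium and iron. Each gets exponential cells at 10⁵ CFU/mL, with phage at one per cell or none, for a day of readings. I should avoid judging from overnight cells, which may display far more receptor. The winner needs transparent wells and an infected curve area that is a small fraction of its control's. Other groups have had uneven success with such switches, so I need to see this myself. If neither clears, I will try further conditions.

After that, the medium stays the same. I will use it to grow independent cultures, challenge 10⁴–10⁵ cells per well with 10⁸ PFU, streak survivors three times and confirm resistance. After sequencing, a gene makes my shortlist if its mutant stops adsorbing phage and complementation restores binding and plaques.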